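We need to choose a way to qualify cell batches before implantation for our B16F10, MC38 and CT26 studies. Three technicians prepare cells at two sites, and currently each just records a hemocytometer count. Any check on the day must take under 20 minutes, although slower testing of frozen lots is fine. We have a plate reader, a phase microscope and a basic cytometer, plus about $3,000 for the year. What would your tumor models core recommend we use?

I'd use two tiers: qualify each frozen lot once, then run a short trypan blue and morphology check on implantation day. This needs no new instruments and covers the main risks, which are contamination, drift and inconsistent handling.

For each line, bank 30 to 50 vials at one site and supply both sites from it. Test each lot as follows:

- Test for mycoplasma by PCR after at least a week without antibiotics, and repeat monthly on running cultures.
- Send the master stock for mouse STR profiling and the rodent pathogen panel your facility requires.
- Record doubling time and, ideally, tumor take and growth in five mice, which can be the first study's controls.

On the day, allow about 15 minutes and use one shared worksheet:

- Photograph the flask under phase. Require normal morphology, 50 to 80% confluence and no more than five passages since thaw.
- For B16F10 only, require a log showing confluence below 80% at every passage, and look for a gray to white pellet. A black pellet suggests overgrown, dendritic cells that can form tumors poorly despite passing trypan blue, and calls for a fresh thaw. Color also depends on medium and subline, so give both sites a reference pellet photo from a sparse culture, and check color against your tumor sizes before making it a rejection rule.
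- Count two separate samples in trypan blue, with at least 200 cells each. Require at least 90% viability (95% for B16F10) and counts within 15% of each other, and dose by live cells.
- If more than about 5% of cells are in clumps, strain at 40 µm and recount.
- Keep cells on ice, mix before each draw and inject within an hour. Record leftover viability, since this catches deterioration that the first count misses.

As rough allowances, set aside $1,400 for identity and pathogen testing, $700 for mycoplasma tests and $500 for banking, shipping and consumables, leaving $400 for retests.

If technicians keep disagreeing, switch to the cytometer with propidium iodide and counting beads, which is more objective but only worthwhile if both sites can run it. An automated counter is better for high throughput, though two would probably consume your budget. I'd skip plate reader viability assays for release because they confound cell number with metabolism.

Before starting, have all three technicians count the same suspension blind, and repeat that quarterly. It quickly exposes differences in counting rules and dilution arithmetic.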